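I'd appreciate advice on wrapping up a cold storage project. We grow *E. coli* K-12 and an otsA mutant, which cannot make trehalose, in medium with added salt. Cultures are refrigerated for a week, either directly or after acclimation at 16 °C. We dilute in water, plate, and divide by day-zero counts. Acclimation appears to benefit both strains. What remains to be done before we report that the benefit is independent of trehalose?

Rule out killing during dilution. Going from salty medium into water can cause hypoosmotic shock, and day-zero counts cancel that loss only if stored and fresh cells are equally fragile. Acclimation could alter fragility too.

Dilute both strains, from every treatment and time point, into water and into their salted medium. Hold for your longest handling time, plate, and divide the water count by the medium count. If ratios fall below one, repeat the experiment diluting in medium. Your strains may be unaffected, but establish that before dismissing trehalose.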